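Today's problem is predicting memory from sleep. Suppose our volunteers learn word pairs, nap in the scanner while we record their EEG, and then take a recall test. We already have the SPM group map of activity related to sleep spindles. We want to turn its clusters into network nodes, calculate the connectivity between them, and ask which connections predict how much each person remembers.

Your network will inherit every hole in that map. EEG gear can dim a patch of cortex, and if it falls below 80% of global intensity in just one sleeper, SPM never tests it for the group. It cannot become a node. So open everybody's mask and mean image first.

If you find discarded cortex with usable signal, scale each person's normalised, smoothed scans voxelwise by the group mean over their own mean, skipping near-zero values. If everyone is dim there, lower the intensity cutoff inside an explicit brain mask. Refit both levels, confirm coverage, and only then pick your nodes.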